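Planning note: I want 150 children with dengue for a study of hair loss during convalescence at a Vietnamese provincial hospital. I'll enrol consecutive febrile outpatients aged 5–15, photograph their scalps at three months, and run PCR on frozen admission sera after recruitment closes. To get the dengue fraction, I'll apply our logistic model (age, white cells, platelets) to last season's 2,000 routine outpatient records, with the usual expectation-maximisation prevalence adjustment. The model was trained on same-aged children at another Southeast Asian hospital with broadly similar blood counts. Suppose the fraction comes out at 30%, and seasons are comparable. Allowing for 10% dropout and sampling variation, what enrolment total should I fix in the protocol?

At 30% dengue and 90% retention, each enrolment yields 0.27 evaluable cases, so I need 556 on average, or about 620 to be roughly 95% sure of reaching 150. With 2,000 records and comparable seasons, sampling noise and yearly drift are secondary. What matters is whether the 30% is right.

The expectation-maximisation adjustment assumes that the model is calibrated and that only the proportion with dengue changes between hospitals. Children with dengue must look the same at both sites, and so must children without it. Matching ages and broadly similar overall counts do not establish that, and the non-dengue group is simply whatever else causes fever locally.

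Suppose the training hospital's other fevers were largely bacterial, with raised white cells, while mine include more influenza, other viruses or rickettsial infections, with lower white cells or platelets. The algorithm can explain those children only by raising the dengue fraction, which raises every child's predicted probability and feeds into the next iteration. The pooled counts could even look alike precisely because these mimics replace dengue cases. With only three predictors and overlapping groups, the error could be large, and unlabelled records would not reliably expose it.

I don't know the size or direction of that error. But if the true fraction were 20%, enrolling 620 would leave about 112 evaluable cases, and at 15% about 84. With PCR deferred until recruitment closes, I would find out too late.

That risk is too great for me to fix a total from this estimate. The sera need testing anyway, so I'll run PCR in batches during recruitment and specify consecutive enrolment until 175 children have confirmed dengue, which should leave about 158 after dropout and rarely fewer than 150. I'll treat 620 as a provisional budget figure and revise it after the first 150 or so results.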